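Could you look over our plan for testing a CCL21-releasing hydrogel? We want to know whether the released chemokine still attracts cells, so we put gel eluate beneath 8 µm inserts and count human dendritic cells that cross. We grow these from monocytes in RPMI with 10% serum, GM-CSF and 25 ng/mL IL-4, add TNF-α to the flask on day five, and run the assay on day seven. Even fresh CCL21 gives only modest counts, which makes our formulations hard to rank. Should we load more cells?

Change day five first. Your flask still contains IL-4 when the TNF-α arrives, and that holds down CCR7, the receptor for CCL21. It could be costing you up to nearly half your migration, and loading more cells won't make them any more responsive.

1. Recover the cells along with their medium, so you keep the floaters. Centrifuge and discard the supernatant.
2. Wash with a full tube of cytokine-free RPMI two or three times. This is the step to be fussy about, since a twenty-fifth of your starting IL-4 concentration is still inhibitory.
3. Return them to a clean flask for 48 hours in RPMI, 10% serum, 20 ng/mL TNF-α and 1000 U/mL GM-CSF. They will remain viable dendritic cells without IL-4.
4. Run the inserts for five hours in RPMI with 1% human albumin, using 500–1000 ng/mL fresh CCL21 as your reference. Subtract each preparation's own medium-only count, and include blank gel eluate.

This advice rests on a single group's culture work, and donors differ. Run your old and new preparations side by side from the same donor before ranking gels.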